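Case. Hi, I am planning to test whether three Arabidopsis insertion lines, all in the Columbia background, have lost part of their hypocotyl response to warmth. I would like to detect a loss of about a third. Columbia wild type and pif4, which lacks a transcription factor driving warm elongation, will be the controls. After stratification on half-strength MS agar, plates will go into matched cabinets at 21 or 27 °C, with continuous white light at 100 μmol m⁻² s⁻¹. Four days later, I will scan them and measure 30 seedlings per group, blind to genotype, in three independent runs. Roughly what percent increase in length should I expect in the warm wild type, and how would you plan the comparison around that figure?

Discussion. Warmth can double or triple Columbia hypocotyl length, but that expectation depends on the lighting. Warmth acts partly by speeding the reversion of active phytochrome B, which releases PIF4. Continuous light at 100 μmol m⁻² s⁻¹ keeps reactivating the phytochrome and leaves no night for it to decay. White light also contains blue, and it is known for this system that blue light, through cryptochrome 1, strongly restrains PIF4 and warm elongation. With germination consuming at least one of the four days, repression should largely win.

A reasonable expectation is therefore an increase of about 40 percent, perhaps from 1.2 to 1.7 mm. This is a judgement from the biology, and lamps with little blue could give considerably more.

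Losing a third of that 0.5 mm response means a difference of only 0.17 mm. Assuming a seedling standard deviation of 0.25 mm, 90 seedlings per group give a standard error near 0.05 mm for the difference between two genotypes' responses. Plate and run variation could raise this to 0.08 mm. With three lines tested, a real defect could then be missed half the time or more. The pif4 control would give little warning, since its nearly complete loss could still be obvious.

Scanner resolution is not the limit, because a pixel at 1200 dpi spans about 0.02 mm. A small cabinet offset is shared by all genotypes and largely cancels. More seedlings would not remove plate variation, so the useful change is to enlarge the response. Red light removes cryptochrome activation while preserving temperature sensing by phytochrome B. An approximate doubling, say from 4 to 8 mm, would make the target loss 1.3 mm against a standard error of perhaps 0.3 mm.

The comparison should therefore use continuous red light at about 50 μmol m⁻² s⁻¹, after one pilot with Columbia and pif4 confirms a roughly twofold wild-type response. The three blinded runs can then proceed, testing the genotype-by-temperature interaction with runs as replicates, and the conclusion will apply to warm elongation in red light.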